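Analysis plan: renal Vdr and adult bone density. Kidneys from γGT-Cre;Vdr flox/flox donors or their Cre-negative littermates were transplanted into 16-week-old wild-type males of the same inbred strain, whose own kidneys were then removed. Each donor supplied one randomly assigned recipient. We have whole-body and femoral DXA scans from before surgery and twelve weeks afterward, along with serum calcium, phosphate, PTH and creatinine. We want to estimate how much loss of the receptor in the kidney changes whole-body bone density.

Whole-body density can mislead when the scanned mouse itself developed with γGT-Cre and a floxed gene. That driver can recombine in the spine while long bone tests negative, so such animals need spinal excision tests and radiographs. Here the scanned mice are wild-type recipients. Their vertebrae and spinal cords carry neither Cre nor a floxed allele, and we will use the standard analysis.

The primary model will be:

Final whole-body density = intercept + b1 × donor genotype + b2 × baseline density + error.

Donor genotype will be coded 1 for knockout and 0 for control, with each recipient as one experimental unit. We will report b1 with its 95% confidence interval and inspect the residuals for unequal variance and outliers. Femoral density will be a secondary outcome, analyzed in the same way.

We will report graft failures and serum values by group. Serum values will stay out of the primary model because they may lie on the causal path. Provided surgical outcomes are comparable, b1 will be read as the effect of Vdr loss in the graft.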